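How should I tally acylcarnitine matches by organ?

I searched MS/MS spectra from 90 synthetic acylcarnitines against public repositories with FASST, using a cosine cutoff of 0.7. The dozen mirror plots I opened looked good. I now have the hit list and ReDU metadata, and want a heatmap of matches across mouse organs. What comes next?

Best answer: Recalculate every hit's cosine from its raw spectrum before tallying anything. FASST compares simplified spectra, and with lipids dominated by shared fragments, counts can be inflated around tenfold. Twelve good plots cannot clear the rest.

Pull each scan by its universal spectrum identifier, excluding failed retrievals. Pair unfiltered peaks one-to-one within 0.02 Da, then evaluate Σ(aᵢbᵢ)/√(Σa² × Σb²) on identically scaled intensities, keeping unpaired peaks in the denominator. Accept scores above 0.7 backed by at least three ions. Check your own loss per lipid, then join ReDU.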